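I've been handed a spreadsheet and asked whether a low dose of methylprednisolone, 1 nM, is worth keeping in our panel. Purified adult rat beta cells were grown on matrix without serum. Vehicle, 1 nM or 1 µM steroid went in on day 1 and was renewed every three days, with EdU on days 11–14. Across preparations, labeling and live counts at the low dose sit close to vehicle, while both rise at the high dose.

First I check how old the cultures were at first dosing. These cells can stay alive yet stop responding to glucocorticoids if left untreated until day 6, which would make a negative inconclusive. Ours were dosed from day 1, so that concern does not apply. Labeling in the second week is fine under continuous exposure, and the high dose shows the cells could respond.

I'll compare each dose with vehicle within preparations as usual, give confidence intervals, and report no detectable effect at 1 nM. I can recommend dropping it without a repeat.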